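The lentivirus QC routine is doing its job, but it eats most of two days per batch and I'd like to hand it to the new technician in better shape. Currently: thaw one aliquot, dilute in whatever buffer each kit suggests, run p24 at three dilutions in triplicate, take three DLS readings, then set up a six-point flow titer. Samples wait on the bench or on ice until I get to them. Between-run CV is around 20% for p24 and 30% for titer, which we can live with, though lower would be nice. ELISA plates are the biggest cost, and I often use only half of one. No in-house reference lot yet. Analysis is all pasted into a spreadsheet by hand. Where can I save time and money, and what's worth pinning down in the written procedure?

Start by batching the p24 on strip-well plates and making a reference lot. Frozen samples can wait for a full run, and the reference shows whether a shift comes from the batch or the assay.

- Freeze 30 to 50 single-use aliquots of one good batch at -80 °C. Include one in every run and set provisional limits after about ten runs.
- Cut p24 to two dilutions in duplicate, which takes four wells instead of nine. Check first that this gives the same answers on your old data.
- Reduce the titer to three or four dilutions, calculating from wells with about 2 to 20% positive cells. Keep six for unfamiliar vectors.
- Transduce first, since infectivity is the most perishable measurement, and run DLS during ELISA incubations. If DLS never changes a decision, reserve it for troubleshooting.
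- Build a locked spreadsheet template that imports instrument exports and flags failures.

In the procedure, fix the thaw method, time on ice (say, under an hour), diluent for each assay, lysis step and DLS equilibration. Keep each diluent's serum, calcium and pH the same between batches, and don't leave dilutions in medium standing in air, where they turn alkaline. These conditions affect how much VSV-G vector clumps, which can shift all three readouts. For titer, specify passage range, cell count at transduction, volume, enhancer, readout day and gates, since cell handling probably drives much of that 30%.

Have the technician run one batch alongside you, using written pass and repeat criteria, before taking over.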